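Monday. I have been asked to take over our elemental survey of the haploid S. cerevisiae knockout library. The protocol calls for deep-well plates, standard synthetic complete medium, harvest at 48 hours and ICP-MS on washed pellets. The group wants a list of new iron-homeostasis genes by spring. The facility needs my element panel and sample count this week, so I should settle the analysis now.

The usual plan would be to rank strains by low iron, perhaps backed up by raised cobalt, manganese or zinc. That could miss even fet3Δ. With ample nutrients, an uptake mutant can keep all of those, and copper, looking normal while molybdenum climbs by a fifth to twofold. Nobody knows why. That profile rests on a single screen, and other labs do see Fe or Cu drop, so I want all three readouts.

First I'll check that our medium supplies enough molybdate to quantify in pellets. I'll pilot fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with our exact harvest and washes, looking at Mo, Fe and Cu. If Mo doesn't rise, I can't rely on it here.

I'll order Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if we supply them. I need four cultures per strain, since going unreplicated could cost about half the hits.

After correcting for biomass and plate, I'll compute Z = (strain value − reference median) / robust SD. Any one of Mo above 3.5, Fe below −3.5 or Cu below −3.5 earns a place on the list. I'll tune those cutoffs against control recovery and the false discovery rate, and budget for a few dozen Mo hits.

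Next comes provisional sorting. High Mo, alone or with low Fe or Cu, goes under iron uptake, iron handling or copper supply. With low K and Mn, it goes under mitochondria, my main competing explanation. With low Mg, P and Co, I'll suspect the vacuolar ATPase.

Before chasing molybdate or sulfate transporters, I'll measure growth with an iron chelator and iron-regulon induction, and ask whether extra iron or copper restores growth and Mo. I'll also test glycerol growth with and without the supplements, and log spent-medium pH, since acidification might make molybdate stick to cell walls.

Until then these are only candidates. Some mitochondrial and transcription mutants raise Mo alone, and many iron genes won't move it.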